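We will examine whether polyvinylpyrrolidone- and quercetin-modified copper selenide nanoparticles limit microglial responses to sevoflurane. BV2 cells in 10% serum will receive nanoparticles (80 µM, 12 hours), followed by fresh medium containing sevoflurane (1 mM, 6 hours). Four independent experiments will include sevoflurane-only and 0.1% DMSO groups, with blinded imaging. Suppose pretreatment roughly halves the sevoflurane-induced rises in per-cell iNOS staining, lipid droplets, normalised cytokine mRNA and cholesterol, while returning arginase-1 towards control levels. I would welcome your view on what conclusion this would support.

Besides delivering quercetin, copper selenide can release copper and selenium, so 80 µM might injure BV2 cells and blunt their responses. Simple cell loss, however, would not halve per-cell staining or normalised mRNA. Injury would have to suppress the survivors substantially or selectively remove the most responsive cells, and it would also have to move arginase-1 back towards normal. Assuming that sevoflurane lowers arginase-1, its recovery while iNOS falls fits general toxicity poorly. Damage on that scale should also be evident in cell density and morphology in the images.

The particles could also affect detection. They absorb light, and both they and quercetin can interfere with the peroxide chemistry used in many cholesterol assays. The medium change removes most free material, although internalised particles remain, so a cholesterol spike into treated lysate is a sensible check if that assay is used. Such interference would not explain the concordant mRNA result or opposite movements in two stains. Polyvinylpyrrolidone and 0.1% DMSO are unlikely to produce changes this large, and serum lipids are available to all groups.

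Sevoflurane escapes into headspace and plastic, making 1 mM a starting concentration unless the vessels are sealed. To imitate protection, that loss would have to be much greater in pretreated wells. The small amount of retained particles and polymer could not plausibly sequester enough anaesthetic, and evaporation should be similar under matched handling.

The results would support the conclusion that nanoparticle pretreatment partially limits sevoflurane-induced inflammatory activation and lipid accumulation in BV2 cells, reducing the measured rises by about half and shifting arginase-1 towards baseline. This applies to the whole formulation given preventively. It does not identify the active component, show that the lipid changes cause the inflammatory changes, or establish protection in the brain.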